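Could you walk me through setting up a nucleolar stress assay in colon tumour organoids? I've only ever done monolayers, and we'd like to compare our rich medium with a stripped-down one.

I'd use nucleophosmin staining as the main readout, backed by 47S pre-rRNA qPCR. Seed small fragments in 10 to 20 µL Matrigel domes on chambered coverglass, with larger parallel domes for RNA. Grow for three or four days, keeping organoids below about 150 µm to avoid starved centres.

Wash twice and switch to rich or stripped medium for 24 hours. Try 5 mM glucose and 0.2 mM glutamine without GlutaMAX, keeping growth factors constant. Then give vehicle, 1 µM BMH-21 or 10 nM actinomycin D for six hours, using three independent passages. Glutamine this low can blunt the response to these drugs in monolayers and may do so in organoids, so first check that your dose lowers 47S against each medium's own vehicle. If it doesn't, titrate upwards before concluding that the stress pathway is blocked.

Fix in 4% paraformaldehyde for 30 minutes, washing gently because domes soften. Permeabilise with 0.5% Triton, block, and stain overnight for nucleophosmin and fibrillarin. On confocal sections, look for nucleophosmin dispersal and fibrillarin caps, averaging scores per organoid. If domes detach or stain poorly, release the organoids in cold recovery solution and fix in suspension, using BSA-coated tips. For RNA, lyse domes directly in TRIzol.

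Compare the vehicle controls first, because stripped medium alone may shrink nucleoli and shift 47S either way by slowing both synthesis and processing. Add p53 and p21 only if your line is TP53 wild type, with 10 µM nutlin-3 as their control.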